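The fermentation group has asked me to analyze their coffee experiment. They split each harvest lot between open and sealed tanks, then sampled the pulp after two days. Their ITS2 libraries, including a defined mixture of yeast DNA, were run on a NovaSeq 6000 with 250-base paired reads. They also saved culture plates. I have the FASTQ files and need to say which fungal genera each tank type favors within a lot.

Pairing tanks controls for the lot, but it won't help if my pipeline selectively discards a yeast. That is possible here. Meyerozyma occurs in coffee fermentations, and its forward reads can crash in quality around base 200. Ordinary DADA2 processing leaves such tails on, then loses the pairs during filtering or merging. If an affected yeast took over one tank, I might see only its competitors, all inflated. A higher maxEE would just pass the trouble to the merger, while one fixed cutoff would sacrifice long amplicons.

What I need most is a separate cut for each read, made before filtering.

I'll begin by removing primers and read-through and plotting quality in both directions for every tank. Sudden dips or spreading quartiles in a few tanks would be suggestive, but tidy plots won't clear the rare taxa. Every library therefore gets paired-end Trimmomatic with SLIDINGWINDOW:5:20, which cuts once five consecutive bases average under 20. I'll discard orphaned mates.

Next I'll call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. I'll learn errors from that output, inspecting the fit because NovaSeq scores are binned, and then denoise and merge. Any tank that keeps an unusually small fraction of its raw pairs needs a closer look.

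To see what changed, I'll process everything again without the window. For each genus in each tank, I want log2(trimmed share / untrimmed share), with genera found only after trimming listed apart. I'll read the counts alongside, since a share can fall simply because another genus came back.

I also have to protect the overlap. Together, the mates must cover the amplicon plus 12 bases. If long variants go missing, I'll soften the trimming, concatenate the pairs or use only forward reads.

I don't know how common the collapse is on this instrument, or whether this window is best. The plates and yeast mixture will be my checks, though a mixture made by DNA mass will match only roughly. After that, I can compare tanks within lots.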